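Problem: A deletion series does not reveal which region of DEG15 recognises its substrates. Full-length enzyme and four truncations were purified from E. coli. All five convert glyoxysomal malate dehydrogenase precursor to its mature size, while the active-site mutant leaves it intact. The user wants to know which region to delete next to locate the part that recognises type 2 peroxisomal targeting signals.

Likely cause: The assay may never have measured recognition. This precursor is cut correctly even by unrelated proteases, or by DEG15 working as a general protease. The active-site mutant shows only which enzyme made the cut.

Remedy: Postpone further deletions and test the full-length protein first. Mix 10 µL of fresh enzyme with 10 µL of radiolabelled thiolase precursor, and do the same with glyoxysomal citrate synthase precursor. Incubate at 30°C for three hours and overnight, comparing 2 mM calcium plus calmodulin with 2.5 mM EDTA/EGTA. Compare truncations only if both substrates give sharp mature-sized bands that buffer and mutant controls lack. These conditions are unproven, so include plant-derived dimer as a positive control if possible.

If full-length enzyme fails: This can happen with soluble bacterial DEG15 despite calcium and calmodulin. Keep the standard and map the region in deg15 knockout plants. Preserve each variant's peroxisomal targeting signal, include full-length DEG15, and immunoblot for thiolase and malate dehydrogenase, which both depend on DEG15 for processing in plants. Confirm that inactive truncations accumulate as protein.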